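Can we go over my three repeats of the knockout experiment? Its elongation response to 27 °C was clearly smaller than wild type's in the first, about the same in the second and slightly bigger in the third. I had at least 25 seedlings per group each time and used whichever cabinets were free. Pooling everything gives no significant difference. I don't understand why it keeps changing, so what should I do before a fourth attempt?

My first suspect is the changing cabinets. Light intensity, day length, spectrum and actual temperature all affect elongation, and a mutant can differ in one setting but not another. The cry1 mutant, for example, can respond less than wild type in dim light and more in brighter light. It's also quite possible that there's no real effect and you're seeing ordinary variation between runs. Seedlings sharing a plate aren't independent, so you have three replicates, however many you measured.

Before repeating it, I'd do the following.

1. Plot actual lengths by run, genotype and temperature, noting the cabinets and their light levels. If wild type's response swings widely, suspect conditions. If only the knockout's does, suspect its seed.
2. Book two cabinets, log temperature at plate height and match the light and photoperiod. In long days or continuous white light, try about 10 µmol/m²/s if you warm from germination, or 100 after four cool days, since bright light suppresses the response of very young seedlings.
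3. Confirm the genotype and compare germination timing, since late germinators look short. Use seed from parents grown together, stratify for three days and germinate everything at 20 °C, shifting at the same age every run.
4. Sow both genotypes on every plate, with three or four plates per temperature, and include pif4 if available as a known poor responder.

Then commit to three or four runs, swapping the cabinets' temperatures between them. Test the genotype by temperature interaction on log lengths, accounting for run and plate. If wild type responds consistently and the confidence interval excludes a difference you'd care about, accept that the knockout has little effect under these conditions.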